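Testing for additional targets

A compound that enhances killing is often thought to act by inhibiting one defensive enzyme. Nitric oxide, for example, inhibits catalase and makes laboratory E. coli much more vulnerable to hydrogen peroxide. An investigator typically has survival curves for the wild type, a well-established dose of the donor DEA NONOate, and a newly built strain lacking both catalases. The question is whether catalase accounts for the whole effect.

The natural first attempt is to reduce the peroxide for the fragile mutant and leave the donor at its wild-type optimum. This can conceal a second pathway. A high dose, such as 0.6 mM, excels in wild type because catalase is hard to inhibit. Respiratory blockade, which also sensitizes, saturates near 0.03 mM. Without catalase, surplus nitric oxide mainly contributes an opposing, protective effect.

The donor must therefore come down as well. Begin with 0.06 mM donor and 0.5 mM peroxide, then cross 0, 0.06, 0.15 and 0.6 mM donor with 0, 0.25, 0.5 and 0.75 mM peroxide. From the surviving fractions, compute I = log10[S(both) / (S(donor) × S(H2O2))] and plot it against donor dose. Negative values reveal sensitization, whereas an isolated zero may represent cancellation. Only a grid free of sensitization supports the absence of other detectable targets.

These concentrations rest on K-12 in LB at pH 8. Under other conditions, locate the lowest dose that halts oxygen consumption and test up to about five times that amount.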